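When you take something away and nothing changes, how do you know it was gone? Speech researchers can instruct software to strip all variation from the vowels you hear yourself say. You may keep correcting them, apparently without needing your ears. But much of the variation still reaches the headphones, probably because the processing is imperfect.

Fly geneticists have a deletion, long called a null, in the engulfment receptor Draper. Neurons are pruned mostly normally, which suggests that another receptor helps. In fact some Draper protein remains, and eliminating it consistently disrupts pruning. In both stories, the "without" condition is really a "with less" condition.

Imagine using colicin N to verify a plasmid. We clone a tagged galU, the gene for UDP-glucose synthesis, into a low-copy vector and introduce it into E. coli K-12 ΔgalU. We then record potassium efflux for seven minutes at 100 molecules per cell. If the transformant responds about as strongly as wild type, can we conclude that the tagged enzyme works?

Our host corresponds to the filtered voice and the mutant fly. It probably retains some of the glucose-bearing lipopolysaccharide that colicin binds, and a small dose needs little. The starting level is therefore high, and we could credit a dead enzyme with a rescue.

We cannot conclude that it works. This supply mutant already responds almost like wild type, although the transferase mutants ΔwaaG and ΔwaaF give no efflux. Reduced sensitivity in growth is no assurance of a flat trace. Run the empty-vector host under the electrode, with ΔwaaF to show true zero. If the host responds as expected, judge the plasmid by measuring enzyme activity or examining the lipopolysaccharide.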